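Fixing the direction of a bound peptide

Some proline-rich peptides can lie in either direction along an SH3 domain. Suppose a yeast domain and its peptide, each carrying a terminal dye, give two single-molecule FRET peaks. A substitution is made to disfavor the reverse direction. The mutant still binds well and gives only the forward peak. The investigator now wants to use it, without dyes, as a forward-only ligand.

The missing peak reflects the substitution and dyes acting together. Even a terminal dye has different surroundings in each orientation and can destabilize just one. That orientation may survive in labeled wild type, vanish after a weak mutation, and yet remain the majority in unlabeled mutant. Binding stays tight through the other orientation.

The decisive step is to measure the mutant itself, labeled and unlabeled, with one independent readout. If the orientations differ mechanically, use single-molecule pulling with site-specific tethers. Keep traces showing a marker domain unfolding on each partner, and assign orientations from whole traces. Ideally, include both forms of wild type, although these cannot replace the mutant comparison because dye and mutation effects need not add.

Convert each reverse fraction f to odds, f/(1−f). Labeled odds divided by unlabeled odds give the dye bias. Unlabeled mutant odds divided by unlabeled wild-type odds give the mutation's effect. Vary contact time if equilibrium matters, and report the unlabeled fraction. Until measured, it could lie anywhere from near zero to nearly the wild-type value.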